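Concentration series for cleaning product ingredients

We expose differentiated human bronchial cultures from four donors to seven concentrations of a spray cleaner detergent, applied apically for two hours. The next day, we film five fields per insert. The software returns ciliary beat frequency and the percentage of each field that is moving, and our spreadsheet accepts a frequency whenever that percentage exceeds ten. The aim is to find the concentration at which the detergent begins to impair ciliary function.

A curve taken straight from the spreadsheet could count dead cultures as beating and understate toxicity. Active area cannot vouch for frequency, because both are calculated from the same flickering pixels. Both may climb again at lethal concentrations, possibly because debris or detached ciliated cells keep moving. Settle survival first.

1. Collect basolateral medium for lactate dehydrogenase (LDH), film, wash, read transepithelial resistance and run resazurin. Then fix representative inserts for histology. Using the filmed inserts gives every video its own health record.
2. Express viability as 100 × (sample − blank)/(vehicle − blank). Take the vehicle value from the same donor and run, since baseline metabolism varies.
3. Mark an insert as destroyed if low viability is backed by high LDH, a collapsed barrier or cell loss in sections. Begin with a 50% cutoff, compare it with pilot histology and lock it. A very lenient cutoff can admit mostly dead tissue.
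4. Never exclude on resistance or LDH alone. Tissue can drop below 200 Ω·cm² and recover, and mild stress can raise resazurin signal, so the assays need each other.
5. Omit destroyed inserts from both the frequency and area fits, even when the footage is convincing. This is the step that protects the curve. Give them their own plot symbol and report them by concentration as cytotoxic.
6. Retain low area values from living inserts, because they show the impairment we are seeking. Use frequency only when area exceeds the noise floor and you can see beating. Otherwise, enter "not quantifiable".
7. If too few concentrations remain to constrain a curve, give the highest without an effect and the lowest with one.
8. Test the exclusion rule, since it rests on limited evidence and has no validated cutoff. Plot both readouts against viability, watch any rebound videos, and refit at 30%, at 70% and with nothing excluded. Compare the effect concentration with those for resistance and LDH, as steady frequency can coexist with injury.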